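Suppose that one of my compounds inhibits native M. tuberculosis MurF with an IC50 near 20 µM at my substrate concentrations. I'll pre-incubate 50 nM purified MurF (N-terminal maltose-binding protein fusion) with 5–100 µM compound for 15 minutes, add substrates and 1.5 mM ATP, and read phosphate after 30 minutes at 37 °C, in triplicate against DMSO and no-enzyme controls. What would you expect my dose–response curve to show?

If this curve gave the wrong potency despite good controls, the cause would have to be something that neither DMSO nor no-enzyme wells reveal. One candidate is the maltose-binding protein, since every enzyme well contains it and an active fusion could still bind inhibitor differently from native MurF. To move the IC50 severalfold, however, the tag would have to obstruct the site or alter domain closure. It is a separately folded domain attached at the terminus, and an active fusion already admits ATP and a large UDP-linked substrate, so selective exclusion of a small inhibitor is unlikely. Nor can 50 nM of tag soak up a meaningful fraction of 5–100 µM compound.

Another candidate is the single endpoint. If the DMSO reaction exhausted its limiting substrate early, inhibited reactions would catch up and the IC50 would appear too high. At an illustrative turnover of one per second, 50 nM enzyme would release about 90 µM phosphate in 30 minutes, which barely touches the ATP but could matter for a scarce peptide substrate. The distortion is modest unless conversion is extensive, though: even 30% conversion under first-order conditions raises the apparent IC50 by only about a fifth. Nothing given indicates exhaustion, and comparing the DMSO phosphate yield with the substrate supplied would show it.

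The expected result is therefore ordinary dose-dependent inhibition with a midpoint near 20 µM. The enzyme is 400-fold below that concentration, so tight-binding corrections are unnecessary. Assuming a Hill slope near one, background-subtracted activity should be roughly 80% of the DMSO control at 5 µM, 67% at 10 µM, 50% at 20 µM, 29% at 50 µM and 17% at 100 µM. The range brackets the IC50 well but reaches neither plateau, so the fit should be anchored to the DMSO and no-enzyme controls.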